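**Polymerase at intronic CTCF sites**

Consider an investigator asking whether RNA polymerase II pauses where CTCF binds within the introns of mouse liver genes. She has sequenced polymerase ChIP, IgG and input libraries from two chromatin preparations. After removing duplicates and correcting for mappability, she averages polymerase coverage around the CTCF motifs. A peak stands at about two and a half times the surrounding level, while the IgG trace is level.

Input alone can produce a peak this tall, probably because open chromatin yields fragments more readily. Neither correction removes this bias, and sparse IgG reads can conceal it. The informative quantity is ChIP reads per input read.

Pair each site with an unbound position in the same transcript, equally far from the corresponding splice site. Process ChIP and input identically, then sum read midpoints per bin at test sites (Ct, It) and controls (Cc, Ic). Plot all four profiles and compute R = (Ct/It)/(Cc/Ic). Apply Fisher's exact test to [[Ct, It], [Cc, Ic]], calibrating the threshold by shuffling test and control labels with each site's counts kept together. Polymerase enrichment at transcription start sites should persist after division.

An R near one means no detectable enrichment beyond input, although a few loci could still pause. A higher R requires ruling out an input dip and confirming occupancy independently, since ChIP can exceed input artifactually, especially in highly transcribed genes. Before claiming pausing, look for a coincident sense-strand peak in liver GRO-seq.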